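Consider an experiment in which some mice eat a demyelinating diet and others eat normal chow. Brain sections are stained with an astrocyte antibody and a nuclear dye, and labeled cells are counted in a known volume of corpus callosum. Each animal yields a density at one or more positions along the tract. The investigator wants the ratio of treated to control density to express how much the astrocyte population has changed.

An astrocyte enters the count only if it is labeled. If a volume contains N astrocytes and the marker covers a fraction c, perfect scoring returns cN. Therefore:

Observed ratio = true ratio × (treated coverage / control coverage).

Coverage cancels only when it matches between groups. If it rose from two thirds to one, an unchanged population would appear to grow by half. Better segmentation cannot remove this factor, so coverage must decide the marker.

Coverage also depends on position. S100B labels nearly every GFAP-positive cell at the demyelinating midline, yet can miss around a third laterally, where GFAP is preferable during demyelination. That fraction is too thinly established to serve as a correction.

To estimate c, stain for GFAP, S100B, SOX10 and DAPI together. Visible SOX10-negative astrocytes fall into three classes: GFAP alone (G), S100B alone (S) and both (B). Since some may carry neither, N ≥ G+S+B, giving:

c(S100B) ≤ (S+B)/(G+S+B)

c(GFAP) ≤ (G+B)/(G+S+B)

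Calculate these bounds for each group at each fixed position, and select the marker whose values are high and alike. Because they are only bounds, conclusions about N need confirmation with an independent marker.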